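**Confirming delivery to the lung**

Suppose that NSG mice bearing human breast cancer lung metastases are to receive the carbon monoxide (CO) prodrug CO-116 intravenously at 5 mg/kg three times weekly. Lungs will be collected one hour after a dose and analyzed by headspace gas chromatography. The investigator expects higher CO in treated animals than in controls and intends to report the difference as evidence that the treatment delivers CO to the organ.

This is a sound use of the measurement. Tissue CO can mislead in immunocompetent C57BL/6 mice with EO771.lmb metastases, where the same prodrug can slow growth without a measurable rise at one hour. The animals here are NSG mice carrying human tumors, and in them this regimen does raise lung CO. The ordinary comparison therefore applies.

Collect treated and control lungs at the same interval after injection, giving the controls the matched CO-depleted product. Seal the samples promptly and process both groups alike. Include a tissue-free blank to reveal background and a CO-spiked homogenate to check recovery, and repair the assay if either fails. Express CO in pmol/mg, and report the difference between group means with its 95% confidence interval.

Whether the treatment also restrains the metastases is answered by weekly imaging and histology, with body weight followed for tolerability. For the question of delivery, the investigator should proceed as planned and accept a clear rise over controls as evidence that CO reached the lung.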